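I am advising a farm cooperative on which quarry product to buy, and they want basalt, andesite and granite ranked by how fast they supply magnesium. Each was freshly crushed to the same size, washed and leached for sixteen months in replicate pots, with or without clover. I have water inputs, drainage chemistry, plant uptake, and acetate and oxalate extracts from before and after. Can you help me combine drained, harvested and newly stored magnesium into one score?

Leave the storage term out of the score, because it could reverse your ranking. Washed, freshly crushed rock can be more extractable than the same rock after weathering, probably owing to fines and fractured surfaces that leaching removes. Final minus initial yield thus equals new storage minus lost extractability. Basalt is especially liable to come out negative, and these pools can be large enough to swamp drainage and uptake.

1. Calculate magnesium drained, less inputs, plus magnesium taken up, per kilogram of rock over the sixteen months. Rank on this, stating that it is minimum release and that total dissolution might rank differently.

2. List the before and after extractable pools in their own table. Do not add final pools to the score either, because they include magnesium from primary minerals.

3. Judge clover's relative effect against bare pots of the same rock leached for the same time.

4. Tell the cooperative that newly stored magnesium remains unresolved without supporting element ratios and surface observations. No general correction factor is available to recover it.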